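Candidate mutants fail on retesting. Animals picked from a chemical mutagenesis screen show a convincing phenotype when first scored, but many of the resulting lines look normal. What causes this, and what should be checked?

Most often the original animal was a false positive, since scoring thousands turns up oddities caused by age, crowding, temperature or mutagen damage. Rescore blind beside the parental strain, at matched stage and conditions, and tighten your criteria if controls produce similar hits.

Next, consider inheritance. First-generation animals can be mosaic, carrying the mutation in affected tissue but not the germline, so screening a generation later helps. If you are picking C. elegans F1s after EMS, treat the parents at about L2, so that lesions have time to become mutations in their dividing germline. Real mutations can also be incompletely penetrant, or disappear as healthier siblings outgrow the carriers.

To distinguish these, establish about a dozen separate families per candidate and score whole broods for two generations. A consistent minority, even from affected parents, suggests low penetrance, while Mendelian ratios suggest a segregating allele that needs reselecting. Discard lines where nothing returns, and preserve confirmed ones promptly.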